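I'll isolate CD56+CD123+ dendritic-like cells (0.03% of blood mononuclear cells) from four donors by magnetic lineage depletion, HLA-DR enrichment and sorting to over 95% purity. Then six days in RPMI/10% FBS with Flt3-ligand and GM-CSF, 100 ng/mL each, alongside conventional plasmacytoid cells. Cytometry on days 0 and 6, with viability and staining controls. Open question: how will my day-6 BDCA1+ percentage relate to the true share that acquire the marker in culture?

Sorting, culturing and restaining works best on abundant, robust cells, where the population recovered can be assumed to descend from the one intended. It relies on contaminants staying rare and on marker-positive and marker-negative cells persisting comparably. Both assumptions deserve examination for a population making up only 0.03% of mononuclear cells, although that rarity chiefly limits yield once purity exceeds 95%.

Contaminants could multiply and imitate conversion. If all of a 5% impurity were or became BDCA1-positive, it would need about an eightfold advantage over the target cells to reach 30% of the culture, and about nineteenfold to reach 50%. The likeliest contaminants after lineage depletion and HLA-DR enrichment are plasmacytoid and conventional dendritic cells, which divide little in these conditions. Proliferative progenitors should be only a small fraction of the impurity, and six days without stem cell factor or stroma offers limited expansion. Existing BDCA1-positive cells will also be visible on day 0. Contamination could explain a few percentage points, but is unlikely to explain a large new population.

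Selective survival is the other concern, since blood dendritic cells die appreciably in culture. However, Flt3-ligand and GM-CSF support these cells, whose phenotype overlaps that of conventional dendritic cell precursors. Even if half died while every contaminant survived, the impurity would rise only to about 10%. A 1.5-fold advantage for converting cells would turn a true 50% into 60%, altering the figure without changing its interpretation. The plasmacytoid culture provides a useful comparison, although its contaminants need not be identical.

The day-6 BDCA1-positive percentage, less the day-0 background, should therefore approximate the true share acquiring the marker among surviving cells, perhaps with a slight overestimate. A substantial rise can be read as real acquisition by the sorted population. It should be reported as a percentage of live day-6 cells, alongside viable recovery.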